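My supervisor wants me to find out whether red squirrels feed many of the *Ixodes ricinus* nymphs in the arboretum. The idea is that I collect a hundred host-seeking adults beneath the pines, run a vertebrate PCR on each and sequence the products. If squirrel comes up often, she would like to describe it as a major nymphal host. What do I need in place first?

Some adults of this species, when lab-reared and membrane-fed, contain detectable DNA from their larval host. So my squirrels might have fed larvae. Since results differ between labs, I'll check our PCR on adults fed chicken blood as larvae and sheep blood as nymphs, including newly molted ones, against sheep-only controls. I need sheep in many and chicken in none before making nymphal calls. Failing that, I'll write up every squirrel detection as a larval or nymphal meal of unresolved stage.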